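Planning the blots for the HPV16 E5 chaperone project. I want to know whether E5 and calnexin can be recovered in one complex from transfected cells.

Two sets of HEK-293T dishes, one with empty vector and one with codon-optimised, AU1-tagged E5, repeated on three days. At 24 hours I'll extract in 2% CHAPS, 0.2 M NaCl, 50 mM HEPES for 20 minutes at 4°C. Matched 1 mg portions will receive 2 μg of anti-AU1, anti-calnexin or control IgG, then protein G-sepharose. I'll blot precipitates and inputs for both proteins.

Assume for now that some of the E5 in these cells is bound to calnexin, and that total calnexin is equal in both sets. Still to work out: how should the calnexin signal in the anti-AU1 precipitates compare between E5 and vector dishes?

The anti-AU1 antibody has a target only in the E5 dishes. It should capture E5 there, together with any calnexin that stays bound through extraction and washing. In vector extracts, calnexin can reach the beads only through nonspecific binding or antibody cross-reactivity. Since total calnexin is equal, a difference cannot be attributed to its abundance.

One consideration is that codon optimisation may produce enough hydrophobic E5 to engage an ER chaperone more than it would at natural expression levels. That is plausible, and it limits any later claim about infected keratinocytes. It does not alter this comparison, however, because the question concerns transfected cells, in which binding is already assumed. Higher expression should mainly make the complex easier to recover.

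Extraction could also mislead, either by breaking the complex or by leaving membrane fragments that carry both proteins. Loss would have to be nearly complete to remove the signal, and CHAPS is a mild detergent routinely used to preserve calnexin interactions, so a short, cold extraction in 0.2 M NaCl is unlikely to do that. At 2%, CHAPS is also several times its critical micelle concentration and should solubilise the ER adequately. Provided that the lysate is cleared and the washes contain detergent, carryover should be minor. The control IgG precipitate from E5 cells will reveal material that simply sticks or sediments with the beads.

Calnexin should therefore appear as a band at about 90 kDa that is clearly stronger in anti-AU1 precipitates from E5 dishes, with little or none from vector dishes or control IgG, and with equal bands in the inputs. It may represent only a small fraction of total calnexin. The reciprocal precipitate should contain E5, at about 10 kDa, only from E5 dishes. This pattern would show recovery in one complex, without establishing direct contact.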